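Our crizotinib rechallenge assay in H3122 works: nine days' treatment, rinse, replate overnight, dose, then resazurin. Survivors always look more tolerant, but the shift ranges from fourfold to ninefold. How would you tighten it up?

I'd first standardise recovery and correct for growth rate. Survivors restart cycling at different speeds between runs, and slow growth alone can make them look tolerant.

- Read a spare plate at dosing and calculate GR50 and GRmax alongside IC50. If vehicle-treated survivors barely grow, GR values become unstable, so report change from starting cell number.
- Fix the rinse procedure and the interval from washout to dosing, say 18 hours give or take one, because tolerance can fade off drug.
- Check that ALK is active again at dosing, as overnight recovery from crizotinib is uncertain. Lingering inhibition in vehicle wells can overstate tolerance, even with GR correction. Blot phospho- and total ALK against untreated parentals and survivors kept on drug (phospho-ERK and phospho-AKT can recover while ALK stays off). If it's still suppressed, run a washout time course and retest tolerance as soon as it recovers.
- Keep induction consistent, with the same starting density, a narrow passage range and fresh crizotinib every three days from single-use aliquots.
- Seed by live count, starting around 3,000 per well in 96-well plates, so controls stay subconfluent at 72 hours. Fill edge wells with PBS.
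- Run nine threefold dilutions down from 10 µM in triplicate with constant DMSO, and put identically replated parentals on every plate.
- Fix the resazurin incubation within its linear range, usually two to three hours. Check it once against nuclear counts, since survivors may reduce the dye differently.

Before repeating, plot the parental and survivor IC50s from your existing runs separately, as a twofold wobble in the parental value would explain nearly your whole range. Then report the geometric mean shift with a confidence interval from at least three independent inductions. If survivor curves plateau near 50%, compare area under the curve instead.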